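Perfect wetting looks like proof that an implant's water-attracting coating will prevent scarring. Yet a thick polymer layer can provoke more scar than bare hydrogel, probably through roughness, while a very thin one protects. A surface treatment taken too far can be worse than none.

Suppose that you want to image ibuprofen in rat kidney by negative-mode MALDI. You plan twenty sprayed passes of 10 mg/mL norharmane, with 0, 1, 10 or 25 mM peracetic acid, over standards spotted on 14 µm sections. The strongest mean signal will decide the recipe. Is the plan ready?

This also tunes a surface layer, with few settings between weak and excessive. Oxidant dose matches polymer growth, and crystal texture matches roughness. For salicylate, 1 mM does little, around 5 mM helps, and 10 mM already loses to plain matrix, probably partly because crystals become large and irregular. Ibuprofen may differ, but any similar window would escape you, and you would reject the additive. Since a minimal dose may do nothing here, search the middle:

1. Dry equal ibuprofen droplets on untreated kidney in triplicate.
2. Compare plain matrix with 2, 3.5, 5 and 7 mM, extending in small steps if an end value wins.
3. Examine crystals microscopically on the tissue, because glass can mislead.
4. Check for oxidation products of the drug.
5. Adopt the additive only if the coat is fine and even and the gain exceeds scatter. Between equals, use less.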